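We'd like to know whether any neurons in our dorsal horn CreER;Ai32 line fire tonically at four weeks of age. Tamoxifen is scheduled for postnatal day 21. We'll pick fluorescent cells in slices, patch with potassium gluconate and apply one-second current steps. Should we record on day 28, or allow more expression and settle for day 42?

A week is a short time for an induced protein to reach working levels, which matters whenever the measurement depends on its strength. In one dorsal horn line, Ai32 cannot drive spikes with brief flashes at that stage and needs about three weeks, probably because opsin accumulates slowly.

Your photocurrents may well be tiny too. However, your pipette supplies the current, and the opsin's fluorescent tag merely identifies the cell. A labelled neuron that fires tonically answers your question however weakly it responds to light.

Record on day 28, the age you care about. Find a labelled cell, switch off the illumination and run your usual current steps.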